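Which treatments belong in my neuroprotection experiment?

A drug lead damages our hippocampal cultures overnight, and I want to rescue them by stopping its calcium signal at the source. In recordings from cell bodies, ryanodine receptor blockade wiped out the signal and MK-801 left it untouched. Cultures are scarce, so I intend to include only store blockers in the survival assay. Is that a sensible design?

Keep an MK-801 arm and a combined arm. Cell bodies can mainly report their own stores while considerable calcium enters through NMDA receptors, probably along neurites. That entry may continue under store blockade, so your rescue could leave a source running.

Before dropping either arm, repeat the blocker recordings at several drug concentrations, measuring neurites separately as well as the whole field. Check any negative with ⁴⁵Ca uptake, subtracting vehicle and blocker-only controls. If MK-801 reduces evoked uptake, the receptors are involved, and your survival assay can test whether they contribute to damage.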